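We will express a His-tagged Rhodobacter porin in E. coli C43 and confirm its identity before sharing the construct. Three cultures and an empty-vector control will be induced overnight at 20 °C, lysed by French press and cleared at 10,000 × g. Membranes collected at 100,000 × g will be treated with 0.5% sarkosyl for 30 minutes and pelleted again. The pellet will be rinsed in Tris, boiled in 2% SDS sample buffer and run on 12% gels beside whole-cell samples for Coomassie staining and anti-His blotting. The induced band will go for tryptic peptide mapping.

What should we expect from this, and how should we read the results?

The sarkosyl pellet will probably show strong bands around 30–40 kDa even in the empty-vector control, because the host's own porins and OmpA survive this extraction. The Rhodobacter protein may run among them, so Coomassie staining alone could mislead. The anti-His comparison and peptide mapping resolve that overlap, since host peptides in the slice will not prevent recognition of a distinct sequence. Boiling in SDS should reduce the porin to monomers near the predicted mature mass.

Export and outer membrane assembly can handle only so much protein, so strong overnight expression risks leaving some porin as precursor or aggregate. C43 at 20 °C reduces that risk without removing it. Large aggregates would leave in the 10,000 × g spin, giving a strong whole-cell signal and a weak final pellet. Smaller ones could sediment with the membranes and resist sarkosyl, as could inner membrane proteins if there were too little detergent for the material. Those possibilities would undermine a claim of correct insertion, but they do not affect identity, which is all that is being asked.

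A blank blot would be more ambiguous. The tag's position is not stated, and a tag ahead of a signal peptide would be removed during export. An induced band with the right peptides would still settle the matter. Conversely, a doublet could reflect precursor and processed forms, although mobility alone would not prove that.

The experiment can go ahead unchanged. A His-reactive band of about the expected size in all three cultures, absent from the control and yielding several peptides unique to the Rhodobacter sequence, is sufficient grounds to share the construct. If it appears only in the whole-cell lanes, that is the band to map. Recipients can then be told that expression and identity are confirmed, while folding, localisation and channel activity remain untested.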